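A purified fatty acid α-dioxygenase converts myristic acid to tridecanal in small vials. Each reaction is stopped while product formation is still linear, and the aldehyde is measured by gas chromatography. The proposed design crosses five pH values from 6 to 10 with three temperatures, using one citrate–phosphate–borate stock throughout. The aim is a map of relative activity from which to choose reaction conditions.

Replace the common stock with separate 0.1 M buffers, titrated at each reaction temperature: acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10.

To see why, write the product formed in time t as P = t × v(pH) × g(b, pH), where v is the uninhibited rate and g is the fraction remaining in buffer b. Normalizing to a reference value, pH₀, gives

P/P₀ = [v(pH)/v(pH₀)] × [g(b, pH)/g(b, pH₀)].

The second factor disappears only if inhibition is independent of pH. Phosphate and some sulfonate buffers, such as PIPES, can strongly suppress α-dioxygenases, and their protonation changes across the range. The map could therefore mostly describe g.

Now hold pH and temperature fixed and change the buffer. This time v cancels:

P₁/P₂ = g(b₁, pH)/g(b₂, pH).

A ratio differing from one beyond replicate scatter exposes a buffer effect. Hence run Tris and glycine together in the design at pH 9, in separate vials, plot each buffer separately, and confirm narrow peaks in another buffer. Evidence covers few enzymes, so check each homologue.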